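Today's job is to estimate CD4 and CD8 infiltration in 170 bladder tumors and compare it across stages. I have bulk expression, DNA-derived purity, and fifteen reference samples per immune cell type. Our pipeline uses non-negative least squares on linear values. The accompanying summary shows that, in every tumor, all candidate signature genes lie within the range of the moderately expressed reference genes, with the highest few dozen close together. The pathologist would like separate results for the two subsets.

The first thing to settle is whether any signature gene towers over the rest in the tumors themselves. Such a gene can survive reference trimming, dominate squared error, and push shared T cell signal into one subset. When that drives the CD4 and CD8 correlation to -0.3 or below, the remedy is to remove the union of each tumor's top gene and refit repeatedly.

The summary already answers this. Expression is moderate in every tumor, and the leading genes are bunched together. There are no tumor extremes to remove, and pruning would only cost me useful markers. I will run the standard analysis.

1. I will select signature genes that fall with purity, requiring r ≤ -0.2 and P ≤ 0.05.
2. I will batch-correct tumor and reference data jointly and take the median profile for each cell type. Where types correlate at 0.9 or above, I will retain only one.
3. I will exclude the union of the top 1% most expressed signature genes in each reference, as usual, because their variance destabilizes the fit.
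4. I will minimize Σ_g (Y_g − Σ_c f_c X_gc)² for each tumor with all f_c ≥ 0, where Y holds tumor values and X holds reference values for genes g and cell types c.
5. I will record the CD4 and CD8 Pearson correlation with the routine diagnostics, then compare each subset across stages using these estimates.

My note to the pathologist will explain that the coefficients are relative abundances. A CD8 score can be compared with another CD8 score in this bladder cohort, but not with a CD4 score or with scores from another cancer. I will therefore supply two separate stage plots and no CD4:CD8 ratio. If stained sections are available, I will use them for the usual independent check.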